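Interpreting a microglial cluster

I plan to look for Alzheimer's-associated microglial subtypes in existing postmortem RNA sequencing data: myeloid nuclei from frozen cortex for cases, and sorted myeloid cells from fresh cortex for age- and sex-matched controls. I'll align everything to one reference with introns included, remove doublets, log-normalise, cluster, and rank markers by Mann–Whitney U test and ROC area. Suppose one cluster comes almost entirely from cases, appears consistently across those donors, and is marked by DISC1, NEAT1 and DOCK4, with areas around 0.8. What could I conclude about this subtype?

Let's start with what the sequencer counts. In controls, we capture RNA from whole cells, much of it mature cytoplasmic message. In cases, we capture what remains in nuclei, which is rich in unspliced and nuclear-retained transcripts. Log-normalisation expresses each gene relative to the total, so losing the cytoplasm makes nuclear RNA look upregulated even if transcription hasn't changed.

Now we look at the markers. NEAT1 is a noncoding RNA retained in nuclear paraspeckles. DISC1 and DOCK4 are long genes expressed in microglia, with large introns that yield many reads from unspliced RNA. Including introns counts those reads, so a common reference doesn't equalise the preparations. All three are what we would expect to rise in ordinary microglial nuclei, and severalfold enrichment could readily give ROC areas around 0.8.

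What would we see if there were no Alzheimer's subtype at all? Nuclei would still separate from cells, forming a cluster drawn almost entirely from cases and carrying these markers. It would recur across case donors because they all had the same preparation. The Mann–Whitney test would confirm the difference without identifying its cause. A real disease effect, perhaps involving NEAT1, could lie underneath, but diagnosis and preparation coincide completely. Batch correction therefore cannot remove one while reliably preserving the other.

So we can't conclude that this is an Alzheimer's-associated subtype. It most likely represents microglial nuclei separating from whole cells. We can check for a higher intronic fraction, more MALAT1, and fewer ribosomal protein and mitochondrial transcripts, and see whether perivascular macrophages show the same shift. To ask the disease question, we need cases and controls prepared alike, ideally frozen nuclei processed together. If control nuclei fill this cluster just as readily, the association disappears. Only a difference that survives that comparison would merit validation in tissue sections.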